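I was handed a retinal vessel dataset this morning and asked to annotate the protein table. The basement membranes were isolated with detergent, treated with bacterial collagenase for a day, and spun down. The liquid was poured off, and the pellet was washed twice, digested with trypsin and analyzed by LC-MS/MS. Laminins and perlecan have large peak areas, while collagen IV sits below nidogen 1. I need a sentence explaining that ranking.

Most people would start by attributing the low collagen IV to the collagenase treatment. Is there any reason I shouldn't? That reading fails when the whole digest is analyzed, because collagen IV then remains a leading signal, probably through its released, collagenase-resistant NC1 domains. Here, though, only the washed pellet went forward. Released NC1 domains left with the liquid, along with the helical fragments, so the ordinary explanation fits. I will write, "Collagen IV is low, as expected in a washed collagenase residue," and carry on annotating.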